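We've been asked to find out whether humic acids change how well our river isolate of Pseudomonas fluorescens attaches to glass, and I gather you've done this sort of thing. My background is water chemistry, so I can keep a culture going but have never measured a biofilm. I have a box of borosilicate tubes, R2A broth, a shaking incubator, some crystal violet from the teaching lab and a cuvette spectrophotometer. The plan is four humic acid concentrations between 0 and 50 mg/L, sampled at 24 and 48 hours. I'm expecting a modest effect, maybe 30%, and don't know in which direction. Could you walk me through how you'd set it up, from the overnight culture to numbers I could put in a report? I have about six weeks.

I'd stain the attached film with crystal violet directly in your tubes. Humic acids can bind the dye, so every concentration needs cell-free blanks.

1. Dissolve humic acid in dilute NaOH, neutralise and filter-sterilise. Prepare R2A with 0, 5, 20 and 50 mg/L, matching pH and calcium.
2. Grow an overnight culture at 25 °C and dilute into each medium to OD600 0.02.
3. Add 2 mL to acid-washed, sterile tubes, with four cultures and two blanks per concentration and timepoint. Incubate at 25 °C and 100 rpm.
4. At harvest, read the broth's OD600 against its blank to spot growth effects. Rinse tubes gently three times with water.
5. Stain for 15 minutes with 3 mL of 0.1% crystal violet, covering the ring. Rinse until clear and dry.
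6. Dissolve in 4 mL of 30% acetic acid for 15 minutes. Read at 590 nm, diluting anything above 1, and subtract matching blanks.

Pilot in week one, including a second acid extraction of every tube, since treated films might hold dye more tightly and mask an increase. If that reads above the blanks, extract until it doesn't and sum the corrected readings in every run.

Then do four or five runs from separate overnights, since 30% can hide in daily variation. Analyse run means by ANOVA, blocking by run, and report percentage change from control with 95% confidence intervals.

If the pilot signal is weak, try static incubation. If blanks rival the samples, scrape and count colonies instead. For initial attachment, add a two-hour timepoint with denser cells.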